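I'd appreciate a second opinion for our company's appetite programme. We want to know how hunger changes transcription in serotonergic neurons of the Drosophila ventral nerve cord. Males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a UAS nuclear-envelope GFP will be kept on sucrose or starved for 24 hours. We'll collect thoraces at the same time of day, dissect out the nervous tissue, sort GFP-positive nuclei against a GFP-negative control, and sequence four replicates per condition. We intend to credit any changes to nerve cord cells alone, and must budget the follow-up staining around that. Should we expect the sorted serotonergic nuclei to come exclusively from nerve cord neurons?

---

For a nucleus from outside the nerve cord to enter this dataset, it must both carry GFP and end up in the dissected material. Genetically, tsh-LexA drives Flp to remove Gal80, allowing Trh-Gal4 to label the cell. Excision is permanent, so transient developmental tsh activity could unlock some serotonergic brain neurons. I would not trust that intersection alone to exclude the brain.

Here, though, the starting material is thoraces. Brain nuclei leave with the head, including those of descending neurons whose axons enter the cord. Since the label is on the nuclear envelope and nuclei are being sorted, those axons will not contribute positive nuclei. Labelled cells in the abdomen are likewise discarded, while the abdominal neuromeres sit in the thorax and properly belong to the cord.

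What else in the thorax might be labelled? Gut, its associated ganglia and other peripheral tissues are candidates, but a contaminant would need to have excised Gal80, express Trh-Gal4 and be carried along with the dissected cord. The cord is a discrete structure, so I expect that contribution to be very small. The GFP-negative control deals with autofluorescence, and stray nuclei or ambient RNA should be ordinary low-level background.

Could starvation change the source of the nuclei? It might alter driver strength somewhat, but GFP should largely persist over 24 hours, and the anatomical separation applies equally to both groups. Matching collection times also limits circadian differences. Hunger signals may originate in the brain or elsewhere, but the transcriptional response being measured would still be in cord cells.

So yes, I expect with good confidence that the sorted serotonergic nuclei will be nerve cord nuclei, within normal sorting purity. Proceed as planned and budget the follow-up staining for the ventral nerve cord.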